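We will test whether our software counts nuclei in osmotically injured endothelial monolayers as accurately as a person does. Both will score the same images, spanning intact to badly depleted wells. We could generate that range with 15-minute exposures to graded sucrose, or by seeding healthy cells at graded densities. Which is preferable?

Relying on one agent to produce a physical injury can confuse its own effects with those of the stress. Sucrose can indeed harm these cells more than NaCl at equal nominal osmolality, making them appear less tolerant of shrinkage. Reports are inconsistent, so check that in any project that sets a tolerance limit.

To mislead you, though, it would have to enter your conclusion, and you are only comparing two counts of one image. Whatever removed the cells, software and observer face the same remaining nuclei. Use the sucrose series, which provides the debris and patchiness that healthy sparse cultures lack, and plot the difference between the counts against their mean.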